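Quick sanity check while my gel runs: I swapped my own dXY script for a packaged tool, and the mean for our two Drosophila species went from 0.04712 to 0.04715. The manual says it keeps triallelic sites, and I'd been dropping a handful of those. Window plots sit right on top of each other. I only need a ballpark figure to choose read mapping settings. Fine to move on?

Yes, move on. A shift of 0.00003 is tiny, and keeping a few triallelic sites should nudge dXY upwards just as you saw. Both versions give about 4.7% divergence, so use that to choose your mapping settings.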